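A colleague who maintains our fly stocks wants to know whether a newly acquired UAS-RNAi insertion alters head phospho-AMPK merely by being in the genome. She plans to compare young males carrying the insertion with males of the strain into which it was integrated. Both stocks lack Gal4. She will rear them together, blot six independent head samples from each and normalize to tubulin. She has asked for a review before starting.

An RNAi line and a head phospho-AMPK blot do bring a known problem to mind. When nSyb-Gal4 drives a hairpin in young adult males, the signal rises roughly two- to threefold over driver-only flies, even if the hairpin has no fly target. Anyone attributing such a rise to a silenced gene needs to compare it with a non-targeting hairpin under the same driver.

That problem depends on Gal4-driven expression, however, and there is no Gal4 in either of her stocks. Undriven hairpins do not produce this general rise. Her question is also limited to what the insertion does by itself, and carriers versus their background strain is exactly the comparison that answers it. A driven control would introduce a driver and an expressed construct that have no bearing on that question.

The plan is sound. She should run both genotypes on the same gels, compare the normalized signals and report any reproducible difference as an effect of carrying the insertion. I recommend going ahead with the two groups she has chosen.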